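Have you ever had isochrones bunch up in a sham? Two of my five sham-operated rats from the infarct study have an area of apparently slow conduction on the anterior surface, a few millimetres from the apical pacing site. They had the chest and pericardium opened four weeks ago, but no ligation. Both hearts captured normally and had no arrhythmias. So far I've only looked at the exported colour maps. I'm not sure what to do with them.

This can happen in shams, and my first suspect is adhesions or epicardial fibrosis from opening the pericardium. That layer can weaken the signal and mimic slowing, while peeling it off at harvest can injure the muscle underneath. The other main possibilities are normal slow spread across fibres near the electrode and misassigned activation times from motion or poor staining.

Go back to the raw movies, overlay the maps on the heart image and compare traces inside and outside the patch. Dim, noisy or distorted signals suggest an artefact, so correct the timing or mask those pixels. Clean upstrokes arriving progressively later suggest a real delay.

Then compare any sinus beats, other pacing sites and faster rates. Crowding due to fibre direction shifts with the pacing site, whereas damaged tissue stays put and often slows further at short cycle lengths. If you kept the hearts, section through the patch and stain with picrosirius red.

Keep both animals unless they fail quality criteria applied to every group, since surgical effects are what shams control for. Report velocity with and without the patch, and check the same region in the infarcted hearts, where it could pass for border zone. For the remaining rats, photograph adhesions, trim them with scissors and add a second pacing site.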